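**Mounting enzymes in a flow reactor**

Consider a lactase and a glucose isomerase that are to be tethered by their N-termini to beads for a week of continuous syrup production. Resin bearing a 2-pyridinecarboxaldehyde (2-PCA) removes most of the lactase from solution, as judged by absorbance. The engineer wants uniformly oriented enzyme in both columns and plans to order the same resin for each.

Uptake onto beads reveals neither the point of attachment nor its lifetime. A 2-PCA can bind durably at positions other than the terminus or lysine, while flow carries away any enzyme whose tether reverses. Both behaviors change with the enzyme and even between closely related reagents, so compare several chemistries on each enzyme before selecting resin.

Use soluble versions of different 2-PCAs and a triazolecarbaldehyde, at 100 equivalents over 50 µM enzyme in phosphate at pH 7.5. Allow 23 hours at 37 °C. Measure intact masses, dialyze for 24 hours at 4 °C, and measure again. If chains still carry multiple additions, those with just one are also suspect. Either abandon that candidate or locate the addition by digestion and tandem mass spectrometry.

Continue dialysis for a week at reactor temperature, since leftover reagent hides detachment. Compute loss as 1 − (current labeled fraction / initial labeled fraction). Pick the best surviving single terminal linkage for each enzyme, then retest it on beads, because the evidence comes from only a few soluble model proteins.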